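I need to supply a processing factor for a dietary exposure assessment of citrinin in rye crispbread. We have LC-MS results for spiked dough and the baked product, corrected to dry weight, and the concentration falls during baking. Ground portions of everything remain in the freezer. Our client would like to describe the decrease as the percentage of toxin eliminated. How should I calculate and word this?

Most people would divide the baked concentration by the dough concentration and call the remainder destroyed. That ratio describes free citrinin only. Some of the remainder may be decarboxycitrinin or starch-bound material, so examine both before writing the claim.

A quick methyl glucoside model cannot rule out binding, because it can degrade citrinin while showing virtually no conjugates. Instead, dry 200 µg citrinin on 100 mg wetted starch, heat for 60 minutes at 140 °C, and digest with heat-stable α-amylase for 30 minutes at 95 °C. Against controls lacking each reactant, locate positive ions at m/z 369.154 and 531.207. Both reflect loss of water and CO₂, whereas the intact ester is nearly invisible.

Tune your 369 transitions on that digest. Then analyze crispbread and dough treated with amylase and, overnight at 55 °C, amyloglucosidase.

Report the ratio as retention of free citrinin, listing decarboxycitrinin and conjugates separately. Conjugate identities remain provisional, and calibration against citrinin probably understates them. Their toxicity is untested, so avoid "eliminated" and include an exposure scenario that gives no credit for baking.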